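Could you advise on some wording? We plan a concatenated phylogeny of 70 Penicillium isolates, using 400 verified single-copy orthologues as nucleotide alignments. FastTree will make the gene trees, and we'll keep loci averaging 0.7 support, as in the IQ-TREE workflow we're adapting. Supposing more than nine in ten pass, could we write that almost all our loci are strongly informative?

Hidden paralogues would be most reviewers' first thought, but you have verified orthology. I would ask instead where your threshold got its meaning. When a limit is borrowed from a different estimator, the pass rate reflects that estimator's generosity as well as the quality of the data.

In closely related bacteria, FastTree gives much higher mean supports than IQ-TREE's SH-aLRT, enough to leave a 0.7 filter almost idle. Poorer model fit is probably responsible. The gap may differ in fungi, but I suspect you could be crediting your genes with something the software supplied.

So a high FastTree pass rate would not justify that sentence. Rescore about 50 representative loci in IQ-TREE with `-m MFP -fast -alrt 1000`. Take each tree's mean internal support, counting zeros, and divide by 100. If nearly all still reach 0.7, your claim has some backing. If many drop below it, select the whole set with IQ-TREE and report that fraction, naming the program and model.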